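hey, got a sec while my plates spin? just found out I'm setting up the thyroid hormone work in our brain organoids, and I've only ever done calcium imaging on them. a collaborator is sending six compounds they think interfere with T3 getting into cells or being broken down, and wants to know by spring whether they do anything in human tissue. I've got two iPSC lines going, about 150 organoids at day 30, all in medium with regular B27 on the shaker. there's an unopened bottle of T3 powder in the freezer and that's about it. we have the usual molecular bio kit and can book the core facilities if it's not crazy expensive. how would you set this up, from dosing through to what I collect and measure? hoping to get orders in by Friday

I'd make T3 loss from the medium your main readout. Regular B27 contains T3, so order a T3-free supplement, a T3 ELISA, qPCR primers, silychristin (MCT8 blocker) and iopanoic acid (deiodinase inhibitor).

- Dissolve T3 in dilute NaOH and freeze aliquots in the dark.
- Pilot 20 nM T3 using 24 organoids, checking that 100 µM silychristin and 30 µM iopanoic acid reduce depletion.
- Test each compound at two nontoxic doses alongside both inhibitors, vehicle and no T3, matching DMSO. Three individually housed organoids per condition per line uses 96.
- Pretreat for 24 hours, then co-expose with T3 for two to three weeks.
- Freeze medium 48 hours after the last full change, including cell-free controls, and tissue for HR, KLF9 and DIO3 qPCR.

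Hits leave more T3 behind, but so does tissue loss, so check size and apoptosis. Send hits for LC-MS/MS: a shift from 3'-T1 towards 3,3'-T2 suggests blocked breakdown, while an unchanged balance suggests blocked uptake. Treat qPCR as support, since either inhibitor can boost induction under these conditions. Start another differentiation now for confirmation.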